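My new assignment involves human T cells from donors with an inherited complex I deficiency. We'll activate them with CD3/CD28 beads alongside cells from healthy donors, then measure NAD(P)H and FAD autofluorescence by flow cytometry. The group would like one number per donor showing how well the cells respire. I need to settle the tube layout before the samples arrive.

The tempting number is FAD/(NAD(P)H+FAD), with low values meaning poor respiration. But chronic defects can move it the other way. Activated mouse B cells with faulty mitochondrial DNA replication can have low NAD(P)H and a high ratio while respiring less. That varies between labs and isn't established for human T cells, so I should find the direction here before scoring anyone.

I'll keep resting and activated cells from each donor and compare live-cell medians in matched subsets. Each sample gets a glucose-free tube and one with 10 mM glucose. I'll read the glucose-free tube before and after oligomycin, trying 10 µM first.

Healthy activated cells must show an NAD(P)H rise before a flat patient response means anything. Otherwise I'll revisit dose, activation and viability. If only healthy cells respond and patient ratios start higher, I'll suspect impaired respiration. If both respond, ratios alone won't establish a defect, and without higher patient ratios I won't presume a reversal.

I'll report both channels and reserve cells from each donor to confirm suspected defects by oxygen consumption.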